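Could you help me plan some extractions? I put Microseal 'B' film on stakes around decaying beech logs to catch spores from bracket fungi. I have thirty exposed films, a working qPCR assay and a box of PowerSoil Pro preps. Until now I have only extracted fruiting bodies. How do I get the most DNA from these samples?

Catches like yours form as spores settle and lodge in glue, and you should leave them there. If you soak them off in ethanol or acetone and extract the dried remains, you risk losing all amplification.

Instead, put a loosely curled 3 × 1 cm cutting into the bead tube, add 800 µL of lysis buffer, beat it and finish the kit. Your adhesive tolerates beating, which is essential, so expect roughly the yield of pipetted spores. Validation is sparse, so first compare equal spore-print aliquots dried on film and added directly.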